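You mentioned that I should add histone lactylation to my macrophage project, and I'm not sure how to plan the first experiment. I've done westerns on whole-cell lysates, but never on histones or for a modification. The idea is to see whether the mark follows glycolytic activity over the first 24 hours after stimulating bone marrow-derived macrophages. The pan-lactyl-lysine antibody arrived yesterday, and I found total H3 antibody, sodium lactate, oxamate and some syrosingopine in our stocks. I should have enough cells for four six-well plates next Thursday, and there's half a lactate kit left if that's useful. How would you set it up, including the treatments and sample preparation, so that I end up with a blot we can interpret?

Start with an LPS time course (100 ng/mL) and blot acid-extracted histones, since the antibody also detects other lactylated proteins.

- Run eight conditions in triplicate, ideally from three mice: LPS for 0, 4, 12 and 24 hours, plus 24-hour untreated, sodium lactate (25 mM, your positive control), LPS with oxamate (20 mM), and LPS with both. Skip syrosingopine, which traps lactate and complicates interpretation.
- Save the media for your lactate kit.
- Isolate nuclei in cold PBS with 0.5% Triton, protease inhibitors, butyrate and nicotinamide. Extract overnight in 0.2 M HCl at 4 °C, spin and neutralise the supernatant.
- Run 2 to 5 µg on 15% gels, transfer to 0.2 µm membrane and normalise to H3 on a parallel blot.

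Expect a rise by 12 to 24 hours, reduced by oxamate and restored by lactate.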